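Does one band, or one peak, mean one kind of molecule? On gels used to count large bacterial plasmids, a circle of DNA that has been cut open can travel as far as a linear plasmid of similar length. The lane shows a single band, and it takes sequencing and specific probes to uncover both.

A column that sorts proteins by size can be equally persuasive. A compact or partly dissociating six-subunit complex may come off at the time predicted for four subunits, until a direct mass measurement corrects it. Both methods reduce a molecule to one number, which different molecules can share.

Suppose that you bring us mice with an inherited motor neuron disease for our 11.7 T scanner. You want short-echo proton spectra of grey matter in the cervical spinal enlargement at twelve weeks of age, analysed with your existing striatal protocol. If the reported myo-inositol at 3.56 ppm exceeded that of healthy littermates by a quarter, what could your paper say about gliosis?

Your assignment would rest largely on one number too, carried into tissue with a different composition. Under those conditions, the anticipated molecule absorbs its neighbours' signal. Glycine could sit under myo-inositol as the opened circle sits under the linear plasmid, while the striatal protocol, like the predicted subunit count, makes the answer seem right. You would risk overstating myo-inositol and its increase.

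Your paper could report a larger peak, but that alone would not establish gliosis. In mouse lumbar cord, glycine appears to dominate the peak and better explains its rise in autoimmune encephalomyelitis. Your region, disease and field strength differ, so this needs testing. Ask us for a sequence-matched basis with both metabolites, fitted to 4.2 ppm. Dropping glycine should worsen residuals at 3.45–3.65 ppm if it contributes substantially. Credit myo-inositol only if its 4.06 ppm resonance also rises, call it undetermined if Cramér-Rao bounds mostly exceed 15%, and stain for gliosis separately.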